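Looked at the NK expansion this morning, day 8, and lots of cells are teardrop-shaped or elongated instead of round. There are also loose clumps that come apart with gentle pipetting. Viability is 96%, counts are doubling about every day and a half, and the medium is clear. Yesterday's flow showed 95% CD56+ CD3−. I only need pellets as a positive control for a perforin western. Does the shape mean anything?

That shape is normal for healthy, activated NK cells. Cytokine stimulation makes them polarize and crawl, with a leading edge and a trailing tail that give the teardrop look. Loose clumps are typical too, and your viability, growth and purity all say the culture is doing well.

You can harvest today. Wash twice in cold PBS to remove serum, freeze pellets of one to two million cells, and store them at −80°C. Lyse in RIPA with protease inhibitors and start with 5 to 10 µg per lane, since these cells are rich in perforin and can swamp neighboring samples. Expect a band around 65 to 75 kDa under reducing conditions.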